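Dear student,

Checks that rely on one fallible step tend to fail together. Cargo proteins freed from a tether by biotin can appear slow to leave in long-starved cells, possibly because freeing them takes longer. More tethered cargoes cannot decide the matter, so one adds a native cargo that needs no trigger.

Similarly, a shelf of antibodies can endorse the wrong band on a blot, probably through a cross-reaction common to them all. The informative move is to deplete the real protein and see which band fades. Each remedy steps outside the shared weakness.

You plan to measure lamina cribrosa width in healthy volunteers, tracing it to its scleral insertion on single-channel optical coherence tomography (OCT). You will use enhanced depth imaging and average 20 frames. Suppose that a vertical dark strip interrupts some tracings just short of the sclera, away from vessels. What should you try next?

You will be tempted by more frames, closer slices and shadow compensation. Those are your extra cargoes and antibodies, since all use light detected in just one polarization state. Scleral birefringence can move light out of that state, leaving a strip that withstands all three. You might then record too narrow a lamina, or dismiss a healthy volunteer as having a disinsertion.

You cannot deplete anything here, but you can collect the missing light. Take a dense volume on an instrument with two orthogonal polarization channels, with reference powers balanced. Identify the strip in the reconstruction that mimics conventional OCT, then examine that same slice with the channel intensities added. If it fills, it was a false disinsertion, and you can trace through it. Without this test, record a suspected defect, birefringence artifact not excluded.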